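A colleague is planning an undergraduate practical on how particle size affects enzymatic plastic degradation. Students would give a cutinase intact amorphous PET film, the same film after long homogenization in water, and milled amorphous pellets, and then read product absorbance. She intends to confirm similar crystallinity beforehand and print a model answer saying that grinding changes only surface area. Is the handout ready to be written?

The model answer needs revising. Long homogenization in water leaves the film's crystallinity nearly constant while converting mobile amorphous PET into rigid amorphous PET.

She should pre-freeze the pellets in liquid nitrogen before milling, then compare each ground substrate with its source by first-heating differential scanning calorimetry, calibrated for heat capacity. The glass-transition step over 0.405 J/(g·K) gives the mobile share, and whatever is neither mobile nor crystalline is rigid. Slower digestion of homogenized film is not an established consequence, so the handout should simply list the fractions and drop "only surface area."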